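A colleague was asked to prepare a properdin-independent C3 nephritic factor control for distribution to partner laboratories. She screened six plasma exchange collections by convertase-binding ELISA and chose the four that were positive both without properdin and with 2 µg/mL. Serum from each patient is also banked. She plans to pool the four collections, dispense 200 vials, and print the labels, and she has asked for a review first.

Hold off on pooling, because the label is not yet supported. Properdin-inhibited antibodies can retain around half their binding at 2 µg/mL and pass this screen, although they stabilize convertase in serum only when properdin is blocked. Including one would give every partner laboratory a misleading reference.

Type each patient separately. Mix their serum equally with normal serum, and run two-step rabbit erythrocyte time courses, assembling convertases under C5 blockade with and without a properdin inhibitor. Score after controls reach background, around 30 and 40 minutes unblocked and 50 and 60 minutes blocked. Divide mean lysis by that of the matching normal pool. Accept only patients whose ratios exceed the healthy donor mean plus three standard deviations in both conditions.

Then confirm that immunoglobulin from each accepted collection stabilizes well in both normal and properdin-depleted serum. Weak activity in normal serum is insufficient, as inhibited antibodies can show it. Finally, supply a properdin titration of binding with the vials, stating that each recipient must calibrate locally.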